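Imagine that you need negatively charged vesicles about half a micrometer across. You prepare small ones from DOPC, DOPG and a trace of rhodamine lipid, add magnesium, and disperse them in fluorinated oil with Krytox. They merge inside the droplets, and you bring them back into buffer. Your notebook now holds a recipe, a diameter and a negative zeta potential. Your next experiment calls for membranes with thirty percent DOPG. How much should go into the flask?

Thirty percent is the natural answer, and for extrusion it would be right. Droplet fusion and release, however, select among lipids. DOPC and the dye come through about a third as well as DOPG. Thirty parts to seventy becomes thirty to about twenty-three, so over half your membrane is DOPG, and its zeta potential is more negative than you intended.

You therefore work backward. Once fusion is efficient, make a pilot and analyze what went in and what came out by LC-MS with internal standards. For each lipid, divide output by input, and scale so that DOPG equals one. Now divide each target fraction by that retention and rescale the results to total one hundred. With a retention of one third, seventy parts becomes two hundred and ten, so you start with thirty in two hundred and forty, or 12.5 percent DOPG.

That is an untested prediction based on one formulation. Make batches above and below it, watch the yield, and measure the finished lipids before trusting any of them.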